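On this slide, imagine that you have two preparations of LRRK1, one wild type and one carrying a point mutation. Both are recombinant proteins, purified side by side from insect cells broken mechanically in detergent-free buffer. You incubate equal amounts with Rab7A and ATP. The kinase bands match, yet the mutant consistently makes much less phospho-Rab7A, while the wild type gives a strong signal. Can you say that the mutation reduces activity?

Yes, under these assay conditions you can. Plenty of LRRK1 with little activity should make you ask how it was extracted. Immunoprecipitation from 1% Triton X-100 can produce that pattern, and there you would switch to 0.3% CHAPS or 1% digitonin. But our proteins were prepared without detergent, so that explanation is unavailable.

Do the ordinary calculation. Divide phosphorylated Rab7A by total Rab7A, divide again by the LRRK1 signal, and express the mutant relative to wild type. You have no reason to change the extraction buffer.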